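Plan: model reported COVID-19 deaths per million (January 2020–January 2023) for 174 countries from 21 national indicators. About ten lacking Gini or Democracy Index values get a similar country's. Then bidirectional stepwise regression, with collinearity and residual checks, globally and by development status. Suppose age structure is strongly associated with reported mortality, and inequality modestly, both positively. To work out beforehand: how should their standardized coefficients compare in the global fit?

Let's start with what the outcome responds to, which is deaths multiplied by the fraction recorded. Older countries generally record deaths more completely, so even without a biological effect of age we could see a positive slope. That limits causal interpretation, but we are predicting reported mortality, and here it reinforces the age association.

Next we have the borrowed values. Ten countries are about 6% of the sample, and their age and mortality figures remain their own. To reverse a coefficient, the substituted values would need large errors lined up with mortality, or unusual leverage. Values from similar countries are more likely to nudge the inequality estimate slightly, and refitting without those ten will show how much.

Could the other predictors hide either signal? Age overlaps with income and life expectancy, so they may share its coefficient, but the collinearity checks address that, and a strong predictor should usually survive selection. Older countries also tend to be more equal, so adjusting for age can strengthen the Gini coefficient. If we take illustrative mortality correlations of 0.7 for age and 0.1 for Gini, with −0.4 between them, a two-predictor fit gives roughly 0.9 and 0.45. Inequality gains, but the order holds.

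So we should expect both standardized coefficients to be positive in the global fit, with age structure clearly larger and inequality smaller. Inequality is the more likely of the two to be dropped by stepwise selection, and the borrowed values are unlikely to change either the signs or the ranking.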